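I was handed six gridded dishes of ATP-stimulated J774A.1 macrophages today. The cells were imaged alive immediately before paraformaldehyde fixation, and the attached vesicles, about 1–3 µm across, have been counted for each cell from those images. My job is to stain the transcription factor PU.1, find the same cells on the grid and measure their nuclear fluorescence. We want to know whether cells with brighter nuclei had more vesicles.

Most people would reach for 0.1% Triton X-100, so I will check whether that could harm either measurement.

It would matter if I had to count vesicles, or see proteins inside them, after staining. Large vesicles stay fragile after fixation, and routine detergent can remove them while their parent cells stay put. That job calls for far weaker permeabilization, and even then the counts are lower bounds.

Our counts, however, come from the live images. Nothing I do to the dishes can change them. All I need from the fixed sample is that the cells remain in position and that antibody reaches their nuclei. Routine Triton suits that purpose, whereas a trace of detergent might leave the nuclei poorly stained.

I will permeabilize with 0.1% Triton in PBS for 10 minutes, wash, block, and apply the antibodies and DAPI as usual, including an isotype control. Then I will image every dish at the same settings and plot each cell's background-corrected nuclear intensity against its recorded vesicle count.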